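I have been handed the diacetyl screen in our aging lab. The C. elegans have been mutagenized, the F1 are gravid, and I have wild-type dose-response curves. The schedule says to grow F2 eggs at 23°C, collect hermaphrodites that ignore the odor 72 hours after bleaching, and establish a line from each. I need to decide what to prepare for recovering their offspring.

Would these worms need help breeding? If I were selecting on Day 4, their self-sperm would be mostly gone, and I would give 25 µM FUdR from 48 to 72 hours, withdraw it, and later add young males, since that can yield more progeny than mating alone. But my selection falls at 72 hours, on Day 1, when they are fully self-fertile. They need neither the pulse nor males. I will put each on an ordinary seeded plate, let it self, and retest its offspring.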